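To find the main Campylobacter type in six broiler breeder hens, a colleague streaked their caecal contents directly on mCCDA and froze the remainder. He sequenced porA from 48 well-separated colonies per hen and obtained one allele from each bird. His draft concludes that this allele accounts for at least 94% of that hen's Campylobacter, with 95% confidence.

The arithmetic holds for pickable colonies, but it bounds neither the caecum nor the plate's total growth. A type can supply every pick while making up well under half of the gut population, even without enrichment. He should withdraw the dominance claim and sequence porA amplicons deeply from the frozen material and from whole-plate harvests that include merged growth. The first estimates each type's share, subject to PCR bias, and the second reveals types that grew but went unpicked. Typing further colonies would repeat the same bias.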